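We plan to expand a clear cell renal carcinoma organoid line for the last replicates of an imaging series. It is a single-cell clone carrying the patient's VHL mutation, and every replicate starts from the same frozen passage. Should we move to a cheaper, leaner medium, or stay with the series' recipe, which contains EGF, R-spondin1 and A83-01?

**Best answer:** Drift between replicates would be most people's concern, but starting from one frozen passage covers that.

What made me pause was a generous medium on patient-derived cells. Where two populations grow together, supplements that help only one can let it displace the other. In fresh adult renal tumour cultures, R-spondin1 and A83-01 benefit normal epithelium while the cancer manages without them, so you would omit both and keep EGF.

That takeover requires normal cells in the dish, however. Your line descends from one tumour cell, so there are none to encourage. Removing the two factors would gain you no purity, and would make the last replicates harder to compare with the rest. Stay with your existing recipe, including all three factors, and split as usual.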